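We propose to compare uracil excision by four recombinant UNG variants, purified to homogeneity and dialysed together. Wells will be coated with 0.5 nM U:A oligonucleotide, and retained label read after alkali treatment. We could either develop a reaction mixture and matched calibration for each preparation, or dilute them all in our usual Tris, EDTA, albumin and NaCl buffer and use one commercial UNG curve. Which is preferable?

Review. Differences in storage buffer would be the obvious objection, but shared dialysis removes them. More interesting is that unknowns will be judged against a clean standard on very little substrate. That arrangement underestimates activity whenever the unknowns bring along something obstructive. Crude nuclear extracts do so on these plates: unless competitor DNA is supplied, excision is faint and worsens past roughly 0.5 µg per well, probably because other proteins sit on the oligonucleotide.

This requires other DNA-binding proteins to be present, and homogeneous preparations have none to speak of. The variants are as clean as their standard, so neither competitor nor separate calibrations would gain anything. Take the second option. Run dilutions of each variant in the usual buffer, and convert readings that lie clear of the plateau using the common curve.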